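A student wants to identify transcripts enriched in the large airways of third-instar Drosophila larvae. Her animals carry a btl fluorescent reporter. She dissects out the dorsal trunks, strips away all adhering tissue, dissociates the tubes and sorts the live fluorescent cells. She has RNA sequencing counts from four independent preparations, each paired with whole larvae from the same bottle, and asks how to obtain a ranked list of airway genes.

A hasty verdict would dismiss these counts as a mixture of tissues simply because the label is btl. Following the cells into the collection tube shows why that would be mistaken.

Let aᵢ be tissue i's share of the RNA loaded into the sorter, and rᵢ the fraction recovered. Its share of the product is pᵢ = aᵢrᵢ/Σ(ar). An unwanted tissue contributes only if it is both loaded and collected.

Both conditions hold when whole embryos are dissociated. There, btl labels amnioserosa, lateral ectoderm and endoderm alongside trachea and midline, so tracheal enrichment is weak and a midline control cannot repair it.

Here the input consisted of cleaned dorsal trunks. For other tissues, a is essentially zero, so p is essentially zero however brightly they might fluoresce. The tracheal share is therefore close to one, and a gene's sorted-to-larva ratio estimates its relative abundance in trunk cells over that in the whole animal. This is the quantity she wants, and the ordinary analysis applies.

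1. Check library quality and confirm that replicates cluster by sample type.
2. Remove genes with too few counts to test, keeping those well detected in either sample type.
3. Normalise for library size and composition, because counts scale with sequencing depth.
4. Fit a negative binomial model with terms for bottle and sample type, which respects the pairing.
5. Estimate log2(sorted/whole larva) for each gene and adjust the P values for multiple testing.
6. Keep positively enriched genes at the chosen false discovery rate, such as 5%, and rank them by fold change.

She can report these as transcripts enriched in sorted dorsal trunk cells, with the usual caution that dissociation can induce stress genes. She needs neither a second label nor a midline subtraction.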